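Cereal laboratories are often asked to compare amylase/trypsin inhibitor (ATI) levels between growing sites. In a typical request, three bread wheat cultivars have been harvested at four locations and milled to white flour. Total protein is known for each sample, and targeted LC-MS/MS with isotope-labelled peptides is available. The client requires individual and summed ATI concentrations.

**Choice of extractant.** Ammonium bicarbonate is preferred when ATIs are the target. Hot propanol/Tris/DTT with acetone precipitation gives nearly complete bulk protein recovery, yet can be expected to yield less of these minor, salt-soluble proteins. The deficit falls especially on 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, and CM types show no offsetting gain. Its size thus varies with composition, and no general conversion factor is established. Solubilisation, precipitation or digestion may be responsible, and labelled peptides correct for none of them.

**Procedure.**

1. Extract flour (50 mg) at room temperature with two successive 0.5 mL portions of 50 mM ammonium bicarbonate, pH 7.8, allowing 30 minutes for each.
2. Combine the supernatants and evaporate them under vacuum.
3. Dissolve the dried material in a 1:1 mixture of Tris buffer (pH 8.5) and 1-propanol, and add the labelled standards.
4. Reduce and alkylate the proteins, dry them, and incubate overnight with trypsin.
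5. Verify peptide assignments manually, as database entries are redundant. Under absolute calibration, 0.19 is the molar amount of peptides shared with 0.53 less that of a 0.53-specific peptide. Relative measurements require a specific peptide for each protein.
6. Calculate content as mg/g = nmol in the whole extract × kDa ÷ mg flour. Where protein contents differ, also give ATI per unit protein.

**Verification.** The advantage of bicarbonate is not consistent across laboratories and should be confirmed locally. Prepare representative flours in replicate by both routes and examine each ATI, particularly the dimers. Trace losses by analysing the acetone supernatant and a further extract of the residue. Durum provides an identity control, having little or no 0.19, CM1 or CM17.

**Limits.** Bicarbonate extraction is not proven exhaustive, and its advantage may not extend to processed foods or other cereals, such as barley. Propanol remains suitable for joint gluten and ATI analysis if it is applied to every sample and the ATI totals are regarded as probably low.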